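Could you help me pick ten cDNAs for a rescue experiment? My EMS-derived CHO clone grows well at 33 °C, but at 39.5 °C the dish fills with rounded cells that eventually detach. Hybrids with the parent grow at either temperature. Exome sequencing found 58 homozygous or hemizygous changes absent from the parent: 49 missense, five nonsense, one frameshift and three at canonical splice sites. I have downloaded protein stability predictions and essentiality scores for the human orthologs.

Most people would start with destabilizing missense changes in essential genes, assuming that a null would fail at both temperatures. But your clone could completely lack a protein that it needs only when hot. That shortlist would exclude such a gene's truncations and demote its missense alleles, because essentiality is usually measured at 37 °C. I would proceed as follows.

1. Hold mutant and parent at each temperature for about a day, then stain DNA, tubulin and actin. Establish whether the rounded cells are stuck in mitosis, and at which stage.
2. Keep all 58 variants, including the nine possible nulls, wherever they fall in the gene. Add any in-frame indels your pipeline omitted.
3. Shorten the list by function. If spindles are abnormal, favor spindle genes and neighboring processes, such as centrosome and kinetochore function. If the cells simply die without a distinctive defect, trust annotation less.
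4. Make two groups: conserved missense changes in essential genes, and truncations or damaging missense changes regardless of essentiality. Order the good phenotype matches from both, then split the remaining slots between them.
5. Move up any gene also hit in an independent mutant. Neither a paralog nor normal protein abundance, localization or routine activity clears a candidate.
6. Require wild-type cDNA to restore growth and morphology at 39.5 °C while mutant cDNA fails. Blot for the protein in mutant cells kept at 33 °C.
7. Knock out the rescuing gene in the parent, recover clones at 33 °C, and compare them at 33, 37 and 39.5 °C. A heat-sensitive knockout that re-expression rescues shows that the requirement itself depends on temperature.

Evidence for such nulls in mammalian cells is too narrow to say how common they are, and many mutants do carry heat-labile proteins, so give both groups places among your ten.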